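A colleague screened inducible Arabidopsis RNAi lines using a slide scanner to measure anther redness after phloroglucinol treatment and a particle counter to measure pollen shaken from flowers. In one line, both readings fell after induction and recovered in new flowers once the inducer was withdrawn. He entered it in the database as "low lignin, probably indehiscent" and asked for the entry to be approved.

The entry should read "cause undetermined". The scanner mainly measures staining of coniferaldehyde residues, and the counter sees only released grains. Lignified anthers that open normally around aborted pollen could give both readings, and joint recovery does not show that one trait causes the other. He should compare induced and control plants using stage 11 to 13 sections and Alexander-stained intact anthers, and check lignin by autofluorescence. Pollen inside closed or late-opening anthers would support failed dehiscence. Collapsed grains in normally opening anthers would mean abortion.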